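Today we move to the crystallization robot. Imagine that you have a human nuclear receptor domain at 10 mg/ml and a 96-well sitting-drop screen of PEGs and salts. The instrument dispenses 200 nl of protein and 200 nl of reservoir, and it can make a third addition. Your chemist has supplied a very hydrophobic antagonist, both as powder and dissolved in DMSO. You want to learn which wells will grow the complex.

Your most consequential choice may be the liquid in that third addition. Once DMSO is diluted elevenfold, it can do little for a greasy molecule in salt water. The antagonist may precipitate across the plate, and you would discard conditions that could have grown crystals.

So give the robot a second stock. Take up the powder at 10 mM in a mixture that is, by volume, 25% Cremophor EL, 24.5% ethanol and 40% PEG 400, with 5 mM Tris-HCl at pH 8.0. We think the surfactant's micelles go on carrying the compound after dilution. By hand you would add 0.2 µl to 2 µl, so here you add 40 nl, giving about 0.9 mM. Check that your instrument delivers this viscous liquid accurately.

Experience with the mixture is narrow, so dispense a DMSO plate too. On each plate, leave protein out of some drops to expose insoluble compound, and leave compound out of others to test the protein's tolerance. Try switching solvents before sacrificing dose, and with it perhaps occupancy. If an omit map shows that DMSO already delivers the antagonist, stay with DMSO.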